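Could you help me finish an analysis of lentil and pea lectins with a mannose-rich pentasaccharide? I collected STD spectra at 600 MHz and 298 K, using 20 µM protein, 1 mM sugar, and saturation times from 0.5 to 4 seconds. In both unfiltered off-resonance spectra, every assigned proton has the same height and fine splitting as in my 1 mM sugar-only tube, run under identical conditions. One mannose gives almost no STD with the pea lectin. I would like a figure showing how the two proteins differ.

You can make ordinary percentage maps for both proteins. A weak STD becomes misleading when exchange with the bound state broadens a contacting proton so much that its signal disappears. That would require a qualitative interpretation. However, all your protons keep their height and fine splitting with either lectin, so the quiet mannose has not been lost in this way.

First, calculate STD = (I_off − I_on)/I_off for each resolved proton at each saturation time. Next, fit the values to STD(t) = STD_max[1 − exp(−k_sat t)] and take STD_max × k_sat as the initial slope. Using slopes reduces the bias from differences in longitudinal relaxation. Then divide by the largest slope for that lectin and multiply by 100.

Display the two maps side by side on one color scale. Describe the quiet mannose as having little contact with pea lectin, or write "no contact detected" if its effect is within the noise. You can compare the percentage patterns directly, although they do not tell you which lectin binds more tightly.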